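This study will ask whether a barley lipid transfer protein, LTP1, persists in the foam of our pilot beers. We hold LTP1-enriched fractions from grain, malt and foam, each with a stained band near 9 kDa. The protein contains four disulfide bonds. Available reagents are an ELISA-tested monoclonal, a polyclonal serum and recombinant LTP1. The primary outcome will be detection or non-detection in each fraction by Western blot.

Sample preparation will be settled on the natural fractions before any is scored. A recombinant control cannot settle it, because a monoclonal may detect that control unreduced while overlooking its natural counterpart, as 1C4 can with roasted-peanut Ara h 2. Whether this extends to barley is unknown, and some antibodies require intact disulfides. We will therefore assume nothing from the fold or the ELISA.

Every fraction and the control will be denatured in SDS buffer (95 °C, 10 minutes) in two versions, one containing 75 mM DTT and one containing none. We will load 2 µg per lane in separate blocks. Replicate gels will provide a Coomassie stain, a monoclonal blot and a polyclonal blot.

We will adopt the condition that reveals natural LTP1, counting a correctly sized monoclonal band under either treatment as detection. Fractions positive only by stain and polyclonal will be reported as suspected recognition failures, and will not count as loss during brewing. Monoclonal intensity will not be converted to amounts using the recombinant.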